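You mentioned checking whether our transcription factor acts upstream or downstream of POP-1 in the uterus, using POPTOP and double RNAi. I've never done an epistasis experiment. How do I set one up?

Compare each single knockdown with the double and ask which single it resembles. The catch is that POPTOP is driven directly by POP-1, so a downstream factor may leave it unchanged. Score a uterine phenotype as well.

1. Set up four feeding conditions: empty vector, your factor, pop-1, and both. Mix cultures 1:1 at equal density, diluting the singles with empty vector to match doses.
2. Seed NGM containing 1 mM IPTG and 25 µg/ml carbenicillin, and induce overnight at room temperature.
3. Add synchronized L1s, which avoids pop-1 embryonic lethality, and grow at 20°C. If the uterus fails to form, dilute the pop-1 bacteria or start later.
4. Image 20 to 30 mid-L4s per condition with fixed settings, on three separate days.

Pilot the singles first, because epistasis needs distinguishable, ideally opposite, phenotypes. If losing your factor raises POPTOP and the double is as dim as pop-1 alone, the increase requires POP-1, consistent with action upstream or in parallel. If POPTOP is unaffected by your factor but the double shows its uterine phenotype, that suggests downstream or parallel action. If both singles are dim, the double can't order them, so check whether each knockdown changes a tagged version of the other protein.

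If POPTOP rises, check GFP::POP-1 localization and cell fate before calling your factor a Wnt inhibitor. In the L4 uterus, losing the activator LIT-1 can also brighten it, probably because POP-1 accumulates in nuclei. This varies with tissue and stage, so check the direction with a lit-1 mutant.

Since RNAi is partial and weakens in mixtures, confirm the result with a mutant of your factor plus pop-1 RNAi.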